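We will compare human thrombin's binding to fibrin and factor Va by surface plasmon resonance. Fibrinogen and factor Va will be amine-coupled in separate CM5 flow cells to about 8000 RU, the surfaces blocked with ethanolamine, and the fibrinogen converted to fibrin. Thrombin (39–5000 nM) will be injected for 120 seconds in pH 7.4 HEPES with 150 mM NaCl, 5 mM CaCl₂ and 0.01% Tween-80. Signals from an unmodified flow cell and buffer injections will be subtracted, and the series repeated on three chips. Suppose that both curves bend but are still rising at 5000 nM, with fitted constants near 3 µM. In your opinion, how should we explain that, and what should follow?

A curve that bends without levelling off can reflect either weak binding or a nonsaturable background. For a single class of sites with a dissociation constant of 3 µM, 5 µM thrombin gives only 5/(5 + 3), or about 63%, occupancy. Continued rise is therefore expected, and micromolar affinity is reasonable for thrombin's exosite-mediated contacts with both proteins.

Similar constants on two surfaces could suggest that thrombin is sticking to the shared carboxymethyl dextran, which an unmodified reference matches imperfectly. To explain the curves, however, that mismatch would have to supply much of the signal. One site per immobilised molecule gives a theoretical capacity of roughly 900 RU on fibrin and 1700 RU on factor Va. Even with partial activity after coupling, this should outweigh residual electrostatic binding in 150 mM salt.

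Dense surfaces also encourage transport limitation and rebinding. These distort rate constants, but hardly affect a steady-state fit provided each injection reaches a plateau, as such weak interactions should within 120 seconds.

The likeliest explanation is genuine, weak binding of broadly similar affinity, with the titration ending before saturation. The constants should be reported as apparent values near 3 µM, since the extrapolated maxima cannot support a fine ranking, and fibrin's value may average over more than one class of site. The next step is to extend the series to about 30 µM, giving roughly 90% occupancy, with carefully matched buffer. Competition with an exosite I ligand, such as the hirudin C-terminal peptide, would then test whether both interactions use that site.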